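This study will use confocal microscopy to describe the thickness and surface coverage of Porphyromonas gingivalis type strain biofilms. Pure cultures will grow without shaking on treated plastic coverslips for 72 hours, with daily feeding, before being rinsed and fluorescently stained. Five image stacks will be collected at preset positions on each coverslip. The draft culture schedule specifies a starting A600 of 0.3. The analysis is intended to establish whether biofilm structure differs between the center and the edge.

Image stacks record only the material that attaches and withstands rinsing. For this organism, a dense inoculum can leave less of that material, or none, so seeding at 0.3 risks a comparison of empty fields. The default will therefore be an A600 of 0.01, which establishes well under daily medium replacement. Stock volume will equal 0.01 times the final volume, divided by the stock A600.

Because the density effect is unquantified and comes from one laboratory, a preliminary check will cover 0.003, 0.01, 0.03, 0.1 and 0.3 in three independent cultures. The working density will be selected by crystal violet retained after rinsing, less a medium-only coverslip. Species-specific qPCR will provide supporting evidence, although it includes dead cells and extracellular DNA.

Well turbidity will be logged before every rinse. Empty coverslips from turbid wells will prompt testing of a lower inoculum before any higher one. Empty coverslips from clear wells will prompt checks of viability and anaerobiosis.

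Center-to-edge differences will then be calculated at the selected density, with independent cultures as the replicates.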